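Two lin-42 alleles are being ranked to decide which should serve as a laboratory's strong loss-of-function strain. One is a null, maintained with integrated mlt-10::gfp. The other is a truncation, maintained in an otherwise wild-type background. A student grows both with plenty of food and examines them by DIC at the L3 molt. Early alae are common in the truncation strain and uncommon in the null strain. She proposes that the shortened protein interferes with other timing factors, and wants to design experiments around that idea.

Question 1. Do these observations show that the truncation is more severe than the null?

No. The strains differ in a reporter as well as an allele. Multicopy mlt-10::gfp can reduce early alae in a lin-42 null from nearly universal to a minority trait. That alone could reverse the ranking, with no need for an interfering protein.

Question 2. What should she do before pursuing her model?

She should cross out the reporter and score both unmarked alleles alongside the marked null, all fed, uncrowded and at the L3 molt. She should record absent, partial and complete alae, then compare the any-alae and complete-alae fractions by Fisher's exact test. About 20 per strain can reveal gross suppression, while about 100 give each fraction within roughly ten percentage points. The unmarked strains determine the ranking.

Question 3. Could she simply put the same hypodermal marker in both strains?

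That would not suffice. A suppressing marker could conceal a real difference, and its effect on the truncation is unknown. In the null, scm::gfp nearly erases early alae, whereas elt-5::his-24::mCherry appears to preserve them. She must test her chosen reporter with each allele.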